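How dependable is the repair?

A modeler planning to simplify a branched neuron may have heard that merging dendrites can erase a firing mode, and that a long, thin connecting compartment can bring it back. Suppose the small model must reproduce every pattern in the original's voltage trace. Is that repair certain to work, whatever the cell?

The usual first attempt, adding dendritic load, fails to recover the tonic firing that a Purkinje model loses when heavy collapse shortens it. An active coupler between soma and dendrites, combined with refitted potassium accumulation, does recover it. That success is qualitative and belongs to a hand-tuned rat Purkinje model, so it is no guarantee for other cells. Neocortical pyramidal models, for instance, can lose bursting instead, with dendrites either too short or too long.

For the Purkinje case, begin with a coupler 400 µm long and 3 µm thick at 250 Ω·cm, rescale dendritic membrane properties for lost area, tune length at the resistivity in use, and fit accumulation to the original tonic duration.

For another cell type, first vary coupler length upward and downward, holding accumulation and distal densities constant. Then vary accumulation with no coupler. Accumulation alone is enough when it restores everything, while failure of both sweeps calls for joint tuning or more compartments. Adopt the simplest version that shows every firing mode of the full model.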